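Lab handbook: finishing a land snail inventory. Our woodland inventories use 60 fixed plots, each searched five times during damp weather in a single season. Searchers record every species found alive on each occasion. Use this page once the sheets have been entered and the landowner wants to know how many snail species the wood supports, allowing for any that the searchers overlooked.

Snails get recorded when they occupy a plot (probability ψ) and are spotted (p per search).

1. Average [1 − ψ(1 − (1 − p)^5)]^60 over pilot-fitted community distributions, because this missed share predicts how data-augmented occupancy models behave in JAGS with Beta(0.001, 1) inclusion.
2. Near zero, vary starting indicators, check hyperparameters separately, and report stuck richness traces. Inclusion indicators mix slowest here, so richness R-hat can range from 1.5 to infinity despite long runs.
3. Above roughly 15–20%, distrust the count, because sparse records usually converge on wide, often inflated estimates.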